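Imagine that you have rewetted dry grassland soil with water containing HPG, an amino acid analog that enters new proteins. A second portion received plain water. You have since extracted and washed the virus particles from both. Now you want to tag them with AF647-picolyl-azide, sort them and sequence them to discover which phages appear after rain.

Give that click reaction six hours, very little dye and no oxygen. Phages are so faint that the half hour you use for cells may miss them. Bubble everything with argon, then combine 0.1 µM dye, 0.5 mM copper sulfate, 2.5 mM THPTA, 25 mM ascorbate and 25 mM aminoguanidine. Leave it tightly capped at room temperature, away from light. You can gain signal, lose background and still sequence the DNA. For soil this is an extrapolation, so also try 30 minutes and judge each time against its plain-water control.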